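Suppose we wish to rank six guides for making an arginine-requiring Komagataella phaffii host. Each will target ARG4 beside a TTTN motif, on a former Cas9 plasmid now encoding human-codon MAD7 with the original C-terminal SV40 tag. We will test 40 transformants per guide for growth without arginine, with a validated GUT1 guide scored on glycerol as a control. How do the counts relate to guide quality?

A quick reading would call every guide with no mutants inactive, and could discard good ones. To see why, model each transformant as disrupted with probability p = a × g, where a is the construct's rate with the control guide and g is the test guide's relative effectiveness at its locus.

Among 40 transformants, the expected count is 40p, and the chance of finding none is (1 − p)^40. Human-codon MAD7 bearing the SV40 nuclear localization signal has an average a of a few percent. Taking a = 0.03, a guide as good as the control scores zero about 30% of the time. Such counts cannot support a ranking.

We therefore need a larger a. The signal from the yeast's Set7 protein lifts it above one half on average, and may similarly improve ARG4 editing. At a = 0.5, guides with g = 1 and g = 0.2 have expected counts of 20 and four, which are easy to distinguish.

The factor a also depends on coding sequence. A host-optimized gene can bring it to zero despite Set7, so remeasure it after recoding.

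We should thus replace SV40 with one C-terminal Set7 signal, verify the GUT1 control, and only then rank the six guides.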